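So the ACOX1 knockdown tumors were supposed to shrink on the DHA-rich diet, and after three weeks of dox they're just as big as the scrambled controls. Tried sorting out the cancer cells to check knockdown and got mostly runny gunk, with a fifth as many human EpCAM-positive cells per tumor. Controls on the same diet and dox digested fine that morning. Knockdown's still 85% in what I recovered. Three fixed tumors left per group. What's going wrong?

Possibly nothing. My best bet is that the knockdown tumors are responding and are largely dead inside. On an omega-3-rich diet, blocking ACOX1 can deplete cancer cells without shrinking the tumor. Calipers count debris and fluid as tumor, and your normal control digests and 85% knockdown argue against a bad prep or escape.

Cut H&Es at three or more evenly spaced levels through all six fixed tumors, with adjacent sections for pan-keratin (human-specific Ku80 if keratin is weak), Ki-67 and cleaved caspase-3. That should separate the possibilities, likeliest first:

1. The tumors have liquefied. Expect a viable rim around a necrotic core. Score whole sections blind for the non-necrotic, keratin-positive fraction of tissue, and multiply by drained weight, since volume includes fluid.
2. Fluid, inflammatory cells or stroma have replaced cancer cells. You'll see few human cells without much necrosis, which the same score captures.
3. The cells are alive but fragile in the digest, or have lost EpCAM. Sections will look as full of human cells as controls. Digest more gently and sort on human HLA-ABC.

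Before embedding, weigh each tumor, bisect it over the cassette to catch loose tissue, then drain and reweigh. Keep torn sections, excluding the gaps, as they may be your best responders. Add 4-HNE staining, since DHA could be driving lipid peroxidation, and low caspase-3 wouldn't exclude that kind of death.

Next time, make histological viable burden the endpoint, with size, weight and luciferase secondary, and harvest some tumors after a week of dox. Include both lines on control diet to establish whether the effect needs DHA.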